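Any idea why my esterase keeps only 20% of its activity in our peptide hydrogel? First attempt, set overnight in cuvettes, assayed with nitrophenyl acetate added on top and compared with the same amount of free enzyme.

Most likely the enzyme is fine and the substrate isn't reaching it. A small molecule diffuses only about a millimeter in ten to twenty minutes, so just the top of a cuvette gel contributes. Cast the same amount of enzyme in a layer under a millimeter thick, or break up the gel in buffer, and assay with mixing. If activity jumps, diffusion was the problem.

Next I'd suspect pH, since residual TFA in the peptide can acidify the gel. That both slows the enzyme and weakens the nitrophenol color. Check the gel's pH and use 50 to 100 mM phosphate at about pH 7.5. Adding a known amount of nitrophenol to a blank gel will show whether you're simply underreading the product.

The enzyme may also have decayed overnight, so compare fresh enzyme with a free sample kept beside the gels. If the aged sample is low, set the gels colder or for less time. If all three checks come up clean, the peptide itself may be inhibiting. Some peptides do this mainly while unassembled, so compare the effect of freshly dissolved peptide with the same amount of washed fibers. If only the fresh peptide inhibits, assemble and wash the gel before adding enzyme. If both do, try less peptide.

Include an enzyme-free gel with substrate, because nitrophenyl acetate hydrolyzes on its own and some peptides speed that up.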